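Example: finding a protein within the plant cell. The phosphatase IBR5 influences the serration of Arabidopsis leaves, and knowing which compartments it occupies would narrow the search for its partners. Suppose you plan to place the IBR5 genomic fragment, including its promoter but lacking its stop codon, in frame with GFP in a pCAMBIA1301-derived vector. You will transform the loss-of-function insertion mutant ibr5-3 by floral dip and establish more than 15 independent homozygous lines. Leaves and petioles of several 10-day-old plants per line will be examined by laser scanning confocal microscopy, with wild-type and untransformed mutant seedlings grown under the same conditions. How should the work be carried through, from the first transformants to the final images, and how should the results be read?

Let's follow the seeds first. We select T1 plants on hygromycin, assuming the vector retains that marker, keep T2 families segregating about 3:1, and identify homozygotes from uniformly resistant T3 progeny, confirming the ibr5-3 background by PCR.

Could GFP disable IBR5? It could, but our mutant background tests exactly that. We compare serration with wild type and untransformed mutants, growing siblings on until the difference is clear. Rescue in several independent, modestly expressing lines makes a seriously defective fusion unlikely.

Could the insertion site or the vector's 35S enhancer distort expression? Either would mainly affect amount and tissue pattern, and the same compartments in dim and bright lines would argue against an artefact. Cleaved GFP could also mimic a nuclear and cytoplasmic protein, but it would need to be a substantial fraction, readily seen on an anti-GFP blot.

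So we proceed as planned, imaging rescued lines with intact fusion protein and using both untransformed controls at identical settings to identify chloroplast and wall autofluorescence. We read overlap with a DNA stain as nuclear, and a thin rim with strands crossing the vacuole as cytoplasmic. Both are plausible for this small soluble phosphatase, and the pattern shared by rescued lines tells us where to seek partners.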